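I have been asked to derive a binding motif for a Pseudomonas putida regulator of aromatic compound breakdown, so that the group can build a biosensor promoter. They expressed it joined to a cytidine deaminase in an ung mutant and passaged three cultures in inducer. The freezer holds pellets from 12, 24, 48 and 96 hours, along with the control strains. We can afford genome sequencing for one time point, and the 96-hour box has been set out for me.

My motif will depend on how many real sites rise above the calling threshold, so the choice of box comes first. The last harvest would be best if edits only accumulated. However, edited cells can lose ground during passaging, probably because some of their mutations slow growth. Even harmless promoter edits then become rarer, and by day four I could be left with too few sites to align.

I will Sanger sequence a few strong and weak known targets from all four times, score the most edited base in each, and submit the time with the highest editing. I expect that to be around 24 hours, and would choose that box if I could not check, although the timing is not established for this regulator. A late drop everywhere would not by itself mean a broken construct.

Then I will sequence the three cultures to about 100-fold coverage, keep shared variants, and remove those in the parent, empty-vector and deaminase-only controls. I will search 100 bases either side of promoter edits, without treating frequency as affinity, and ask for binding assays before anyone builds the sensor.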